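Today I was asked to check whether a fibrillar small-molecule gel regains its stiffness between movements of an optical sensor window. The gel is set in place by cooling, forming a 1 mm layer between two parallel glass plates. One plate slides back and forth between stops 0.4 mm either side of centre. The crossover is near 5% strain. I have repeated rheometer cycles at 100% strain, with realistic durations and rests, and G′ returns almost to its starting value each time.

Curves like these come from making a gel yield, then following its modulus under a tiny oscillation. They can exaggerate healing when real use reaches several hundred percent, as in spreading, which probably breaks fibres that milder yielding spares. Here the gel forms in place, and its maximum strain is 0.4 mm divided by 1 mm, or 40%. The existing test already covers that. I'll calculate 100 × recovered G′ / initial G′ for each cycle, state the strain and timings, and report that the gel recovers well for this sensor.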